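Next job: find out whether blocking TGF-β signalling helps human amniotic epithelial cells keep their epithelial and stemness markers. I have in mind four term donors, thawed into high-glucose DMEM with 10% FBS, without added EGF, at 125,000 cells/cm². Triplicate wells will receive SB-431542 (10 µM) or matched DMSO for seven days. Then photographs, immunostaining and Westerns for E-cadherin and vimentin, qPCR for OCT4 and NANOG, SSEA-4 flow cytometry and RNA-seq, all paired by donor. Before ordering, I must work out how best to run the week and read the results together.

My readouts mostly report average marker abundance in whichever cells remain, so I wonder whether selective survival could mimic preservation. That would require substantial loss or unequal growth. But 10 µM SB-431542 is usually well tolerated, TGF-β blockade tends to release epithelial growth, and dense seeding without EGF limits overgrowth. Toxicity is unlikely to explain a clear difference, and nuclear counts will show any large loss.

Stemness signals need more care. OCT4 and NANOG transcripts are probably scarce, and pseudogenes or genomic DNA could give a signal without any real expression. I would use DNase, no-RT controls and OCT4A-specific primers. Since SMAD2/3 signalling can support NANOG, I would not assume that it follows E-cadherin.

If blockade did nothing, both arms would drift together from their starting state. Serum and autocrine TGF-β make a real effect likelier.

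I would go ahead, taking a baseline sample, dosing from plating, refreshing medium and drug every two days, and confirming reduced phospho-SMAD2. I expect treated cells to retain more cobblestone morphology and junctional E-cadherin, with less vimentin and lower TGF-β target expression by RNA-seq. Agreement across the four donors would support epithelial preservation. I would judge SSEA-4, OCT4 and NANOG separately, as marker retention rather than proof of potency.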